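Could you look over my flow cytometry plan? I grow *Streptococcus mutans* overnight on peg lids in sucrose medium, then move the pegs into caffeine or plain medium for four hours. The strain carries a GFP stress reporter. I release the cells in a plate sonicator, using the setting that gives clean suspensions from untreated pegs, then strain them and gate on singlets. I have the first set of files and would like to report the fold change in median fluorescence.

A fold change taken from those files could understate induction. Four hours of caffeine can make an established biofilm resist sonication, apparently because the induced lectin GbpC fastens cells to matrix glucans. Your strainer and gate would then remove clumps that may hold the strongest responders. That bias is inferred, so check it on spare pegs.

Sonicate both groups for one, two, three and four times your usual duration, keeping them cold. Before straining, photograph at least three transmitted-light fields per sample. Divide the area of objects larger than a cell pair by the total cell area, bearing in mind that thick clumps are underrepresented.

Let the group that breaks up last set the time. Take the shortest duration that leaves this fraction similarly low in both groups, and use it for every peg. Check that control cells keep their viability and fluorescence at that duration.

Then repeat the cytometry. If the treated median rises while the control median holds steady, your first run probably lost responsive cells.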